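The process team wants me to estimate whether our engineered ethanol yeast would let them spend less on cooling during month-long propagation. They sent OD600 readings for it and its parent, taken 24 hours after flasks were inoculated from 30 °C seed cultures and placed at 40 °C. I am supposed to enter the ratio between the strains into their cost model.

Those seeds were grown at 30 °C, just one day before the readings. A heat advantage can remain hidden that early, so this ratio could undervalue our strain over a month.

Before costing anything, I'll carry five independent lineages per strain at 40 °C through about seven daily transfers, returning each to OD600 0.1 in fresh medium (transfer volume = 0.1 × final volume / measured OD600). I can't assume how soon they'll settle, so I'll extend the series if either strain drifts. The ratio must come from the stable 24-hour densities.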